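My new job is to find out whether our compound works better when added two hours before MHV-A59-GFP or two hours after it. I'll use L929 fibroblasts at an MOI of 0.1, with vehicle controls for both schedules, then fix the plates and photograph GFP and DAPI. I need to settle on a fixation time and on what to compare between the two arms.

Percent green is tempting, but some syncytia in this system have no GFP, and I'd be calling their nuclei uninfected. If one schedule left more of them, it could look better than it is. I have no figure for how common they are, so I need to look.

I'll first follow GFP and Annexin V hourly for 48 hours. I expect GFP to peak at 20–24 hours, with death rising quickly afterward, and I'll fix both arms near that peak. I can't assume that an early endpoint prevents dark syncytia.

I'll also find syncytia using only DAPI, as unusually tight groups of nuclei wider than 40 μm. I'll check the outlines by eye and confirm that 10 μM remdesivir pushes the count toward the uninfected background.

Then I'll compare dark clusters in infected wells and uninfected wells of equal density, ideally with an antigen stain. Equal numbers will mean retuning or switching to antigen. If they're rare, I'll use GFP and nuclear counts. If they're frequent and tied to infection, I'll compare the schedules on syncytia as well as GFP area and cell number.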